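A native gel is meant to show whether a cross-linked protein complex is still assembled and fit for mass spectrometry. Yet it can display halves of a complex that is whole in solution, possibly because a chemically weakened contact parts during the run.

Centrifugation is meant to reveal which proteins join yeast stress granules. A protein seen in foci after mild heat can be absent from the pellet, probably because it detaches during lysis. Each procedure can undo the delicate association it is supposed to report.

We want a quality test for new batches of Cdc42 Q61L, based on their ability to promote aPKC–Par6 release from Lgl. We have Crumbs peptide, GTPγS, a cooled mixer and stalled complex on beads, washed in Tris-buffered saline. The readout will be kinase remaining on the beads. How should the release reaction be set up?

The test material has already been fractionated, so its frailest associations may be gone. Bead isolation takes the place of electrophoresis or lysis, and ADP is probably the departed partner. It happens that ATP alone quickly releases most of the kinase from these complexes, sidestepping the slow ADP exit that Cdc42 and Crumbs appear to promote. A dead batch could pass.

Granules can be cross-linked beforehand, but this complex must remain able to dissociate, so replace the ligand instead. Preincubate with 10 µM ADP and 10 mM MgCl2, and cool to 16 °C. Add 1.4 µM Cdc42, 100 µM GTPγS and 100 µM peptide, then immediately 100 µM ATP. Follow release for 15 minutes beside a trusted batch and a reaction lacking Cdc42, and rely on the test only if those two controls clearly differ.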